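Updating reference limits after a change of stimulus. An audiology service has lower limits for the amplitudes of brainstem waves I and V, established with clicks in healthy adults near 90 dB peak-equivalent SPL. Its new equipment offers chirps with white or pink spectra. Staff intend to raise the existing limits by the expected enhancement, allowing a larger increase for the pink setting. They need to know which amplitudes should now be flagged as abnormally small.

Limits raised in this way risk flagging healthy ears. An intense chirp has two opposing effects: it brings cochlear regions into step, and it reduces the contribution of the base. The reduction probably arises because basal sites respond to both their own frequencies and strong low ones, which arrive together in a click but separately in a chirp.

Spectrum governs the balance. The proportional apical gain is similar for white and pink stimuli, but the loss at the extreme base grows from slight to around a third with pink. White chirps should therefore enhance wave V substantially and wave I less. Pink chirps should enhance wave V modestly and wave I scarcely at all.

Calibration begins with click and chirp pairs of equal energy and magnitude spectrum, the chirp compensating 4.54 × f^(−0.436) ms for f in kHz. Each stimulus is presented at the clinical level, alone and with spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. Subtracting adjacent conditions yields derived bands. These must be obtained for chirps too, because rearranged click bands contain no trace of the reduction.

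Within each band, the waveforms are aligned and their absolute amplitudes integrated, over about 2–5 ms for wave I and 5–9 ms for wave V, as local latencies require. Benefit is 100 × (chirp − click)/click, bootstrapped across listeners. Values below zero indicate an effect competing with synchronization, and the profile should account for the broadband benefit.

A small wave-I benefit need not imply a mistuned chirp. Mistuning would be suggested by an I–V interval that shortens steadily with band frequency, or by a larger wave I after summing on average wave-I instead of wave-V latencies. Neither is expected. Gains from individual alignment require confirmation on held-out trials.

New limits should then be set from actual chirp recordings, separately for each wave and spectrum. The sizes given here are weakly established and may differ near threshold or in impaired ears.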